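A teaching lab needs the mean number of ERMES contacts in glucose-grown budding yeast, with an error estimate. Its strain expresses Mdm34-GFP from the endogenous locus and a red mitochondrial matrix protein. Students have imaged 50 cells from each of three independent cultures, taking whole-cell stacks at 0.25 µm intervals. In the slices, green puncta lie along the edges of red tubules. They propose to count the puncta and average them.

Start from what produces a punctum. Tagged molecules become visible when they cluster, so a cell's count is N = C + S, where C counts mitochondria-associated ERMES foci and S counts clusters elsewhere. Averaging N estimates the mean of C whenever S is negligible.

That condition can fail with C-terminally tagged Mmm1, an ER-anchored subunit that clusters away from mitochondria and its partners in something like a quarter of cells. Here the label is on Mdm34, a mitochondrial subunit, and the slices already place the puncta against mitochondria. We can therefore take N = C and use the students' plan unchanged.

Count each punctum once, even when it spans neighbouring slices. For each culture, calculate m = (total puncta)/50. The overall estimate is (m₁ + m₂ + m₃)/3, and its standard error is s/√3, where s is the sample standard deviation of the three culture means. A value around five or six would be unsurprising in glucose. It describes ERMES sites, since contacts held by other tethers carry no label.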